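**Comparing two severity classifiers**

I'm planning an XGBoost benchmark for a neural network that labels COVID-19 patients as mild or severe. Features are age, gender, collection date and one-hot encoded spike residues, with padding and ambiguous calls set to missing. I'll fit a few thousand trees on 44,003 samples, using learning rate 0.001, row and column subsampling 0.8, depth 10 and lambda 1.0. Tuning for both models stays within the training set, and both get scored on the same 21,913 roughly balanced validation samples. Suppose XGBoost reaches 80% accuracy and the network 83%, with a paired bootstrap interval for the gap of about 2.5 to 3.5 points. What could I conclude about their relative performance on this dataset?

Let's start with what the pairing cancels. Both models face the same 21,913 patients, so the bootstrap accounts for cases being easy or hard for both. The three-point gap amounts to about 660 additional correct calls. What pairing doesn't cancel is anything peculiar to how each model was trained.

One such thing is the seed, since XGBoost samples rows and columns at random. To erase the result, we would need it to move accuracy by around three points. With 44,003 training samples and thousands of trees, each making a tiny contribution, those draws largely average out. We would expect movement of roughly a few tenths of a point at most, far short of the gap.

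We should also ask whether the small learning rate leaves us comparing a finished network with an unfinished benchmark. At 0.001, three thousand trees give a cumulative step of three. As a rough guide, the readily fitted signal remaining falls exponentially with that total, leaving about 5%. Probabilities may therefore still be somewhat conservative, but accuracy depends only on which side of the threshold they fall, and depth-10 trees establish most of those decisions early. More rounds might help a little, but three points would be surprising, and a steeply improving curve would be visible during your tuning within the training set.

So we can conclude that the network is more accurate than this XGBoost configuration on this dataset, by about 3 percentage points, with an interval of 2.5 to 3.5 for these fitted models. Error falls from 20% to 17%, a relative reduction of 15%. The balanced classes make accuracy a sensible measure, and keeping tuning away from the validation samples makes it a fair held-out comparison.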